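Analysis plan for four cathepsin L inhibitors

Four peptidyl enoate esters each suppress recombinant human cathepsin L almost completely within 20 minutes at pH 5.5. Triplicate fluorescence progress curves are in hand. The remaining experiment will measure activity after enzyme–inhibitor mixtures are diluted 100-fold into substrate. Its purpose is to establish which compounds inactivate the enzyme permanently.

We will dilute after both 1 and 12 hours of preincubation. Progress curves will not set the timing, because mild electrophiles can silence an enzyme hours before inhibition becomes permanent. Recovery will be the final rate divided by that of an equally aged vehicle control.

Only substantial, stable recovery will count as reversible over this period. Recovery that falls towards zero will provisionally indicate slow irreversible inactivation, while negligible recovery at both times will indicate irreversibility on that timescale. If recovery is still declining, we will extend the incubation as stability allows.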